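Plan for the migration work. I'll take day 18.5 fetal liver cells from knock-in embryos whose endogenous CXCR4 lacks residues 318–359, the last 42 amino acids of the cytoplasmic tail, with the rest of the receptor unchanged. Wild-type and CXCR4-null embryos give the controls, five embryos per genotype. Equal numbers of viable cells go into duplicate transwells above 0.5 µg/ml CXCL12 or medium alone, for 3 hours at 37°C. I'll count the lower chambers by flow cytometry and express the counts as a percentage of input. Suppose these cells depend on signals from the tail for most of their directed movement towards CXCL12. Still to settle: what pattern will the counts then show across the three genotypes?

Medium-only wells measure random movement, so the extra cells collected with CXCL12 represent the chemokine response. Null cells show how much of that occurs without CXCR4. Could truncation simply leave too little receptor able to bind ligand? That is unlikely, because the extracellular and transmembrane binding regions are intact, and losing the tail generally reduces internalisation, tending to keep receptor at the surface. Any shortfall would also lower migration further, leaving the predicted order unchanged.

Wild-type counts should therefore rise well above background with CXCL12, while null counts stay at background. Truncated cells should fall close to the nulls, perhaps with a small residual response. Medium-only counts should be low for all three.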